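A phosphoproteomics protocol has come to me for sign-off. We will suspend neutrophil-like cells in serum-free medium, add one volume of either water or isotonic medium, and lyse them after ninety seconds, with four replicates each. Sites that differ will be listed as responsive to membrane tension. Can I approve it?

I notice that the list is named for a force, though all we control is water entry. Anything wrapped loosely enough can enlarge a good deal before its wrapping pulls tight.

These cells would need up to about 60% more surface, and neutrophils have roughly 100% folded away. Our "tension" sites might really be responding to diluted salts or altered shape.

I can't approve that label yet. This shock can leave tether force apparently unchanged, probably because the folds give way, although labs don't all agree and I must check our cells. Before paying for mass spectrometry, I'll compare tethers from the same lightly attached cells before and ninety seconds after each addition, using Arp2/3 inhibition as a sensitivity control. Without a measured rise, I'll either find a stronger dilution that gives one in intact cells, or call the sites responsive to hypotonic shock.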